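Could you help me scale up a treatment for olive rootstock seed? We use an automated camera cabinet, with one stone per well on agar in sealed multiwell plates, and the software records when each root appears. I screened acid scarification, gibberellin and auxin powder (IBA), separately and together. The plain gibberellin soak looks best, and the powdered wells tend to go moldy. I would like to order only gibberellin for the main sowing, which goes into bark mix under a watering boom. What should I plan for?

Before you drop anything, sow the three-part combination beside gibberellin alone in your bark mix, under the boom. A sealed well is effectively a small Petri dish, and its winner can fail in a draining container while one of its losers succeeds.

Watering may flush gibberellin away before enough crosses an unscarified stone, and powder that molds on wet agar may be harmless in bark that dries. Those explanations are unproven, and the reversal may not occur in olive, so check it directly.

1. Add untreated, acid-only, IBA-only and acid-plus-gibberellin groups, making six groups of roughly 70 stones.
2. Take hormone doses from your plates, and calibrate acid time on your own stones.
3. Scarify, neutralize, wash and dry. Then soak in gibberellin, drain and dry, and dust with IBA last.
4. Count for two months at minimum, continuing while seedlings still appear.
5. Analyze live seedlings per stone with a binomial model, including a treatment-by-setting interaction across plates and containers.

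Place your bulk order for whatever performs best in the bark.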